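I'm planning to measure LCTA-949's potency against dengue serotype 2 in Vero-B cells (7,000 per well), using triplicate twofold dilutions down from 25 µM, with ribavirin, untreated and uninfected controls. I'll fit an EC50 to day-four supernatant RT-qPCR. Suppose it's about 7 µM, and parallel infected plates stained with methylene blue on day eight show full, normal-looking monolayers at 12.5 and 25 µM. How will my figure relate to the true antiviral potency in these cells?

The first thing I'd weigh is whether the compound lowers viral RNA by harming the cells. To explain your curve, it would need to remove about half their productive capacity at 7 µM. Your 7,000 cells need roughly two or three doublings to fill a 96-well plate's well, and they form normal monolayers at 3.5 times that concentration, after twice the assay duration, despite infection. Staining could miss a mild growth delay, but toxicity severe enough to drive the EC50 is unlikely.

Could the compound run out? Assuming 200 µL, 7 µM supplies 1.4 nmol, or roughly 10^11 molecules per seeded cell. Virions cannot consume that, and the cells occupy only tens of nanolitres, so they would have to concentrate it thousands of times to halve the supply. Protection lasting to day eight also argues against rapid loss.

The remaining question is whether the readout hits a floor or ceiling. With a typical low inoculum and roughly a day per replication cycle, four days should put progeny RNA orders of magnitude above input, so carryover will barely affect the midpoint. Untreated wells could start to plateau and nudge the EC50 upward, but day four ordinarily precedes extensive dengue cytopathic effect, so I'd expect a modest shift at most.

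Your 7 µM should therefore be a fair estimate of real antiviral potency in Vero-B cells at that inoculum and time point, within roughly twofold. The monolayers support selective protection, with a half-maximal cytotoxic concentration apparently above 25 µM.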